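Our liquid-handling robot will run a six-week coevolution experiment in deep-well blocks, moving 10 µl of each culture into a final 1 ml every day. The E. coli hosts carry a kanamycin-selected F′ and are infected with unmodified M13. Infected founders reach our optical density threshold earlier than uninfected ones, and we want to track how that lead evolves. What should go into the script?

Program a dispense of uninfected ancestor into every passage, controls included. Use 980 µl of medium, 10 µl of culture, and 10 µl of a freezer-started overnight diluted 1:100, giving roughly 1% at comparable densities. Without fresh hosts, M13 can vanish from most wells even while kanamycin holds F′. Confirm that fraction in a pilot with your blocks. An early threshold time can persist after the phage disappears, so also schedule filtrate spots on susceptible lawns every fifth day and on the last, with PCR for any negatives.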